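# Reading a red peroxide sensor under continuous blue light

## The signal falls while peroxide rises

When the light that stimulates cells also falls on a fluorescent sensor, the raw trace can point the wrong way. In budding yeast under continuous 450–490 nm light (for example, 115 μW in the microscope's field of view), fluorescence from the cytosolic hydrogen peroxide sensor HyPerRed stays constant for a couple of minutes and then falls steadily, at a rate that depends on light intensity. Peroxide brightens this sensor, yet here it shows up only as a slower or smaller decline than that of the peroxide-insensitive variant, C199S.

Normalizing to the starting fluorescence alone therefore suggests that peroxide is falling when it is rising. Raw traces also cannot rank light intensities by peroxide production, because intensity changes the fading too.

The likely reason for the fall is that bleaching outweighs the brightening, although light-induced acidification or reversible photoswitching may contribute.

## Correcting with the C199S probe

One workable correction uses C199S as a reference. It gives relative changes and holds whatever causes the fading, provided that both probes are dimmed by the same proportion.

1. Image separate cells expressing C199S at every light intensity, with the same settings and timing as the sensor cells.
2. For both probes, divide each cell's fluorescence by its value before illumination.
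3. Divide each normalized sensor value by the mean normalized C199S value at the same time and intensity.

A ratio above 1 indicates increased peroxide. In illuminated wild-type yeast, this ratio rises even though the raw fluorescence falls, and it rises more under stronger light. Avoid substituting a decay curve fitted to the active sensor, because the fit can absorb a slow, real signal.

## When blue light needs this correction

To check your setup, put C199S cells through the full experiment, including both the blue stimulus and the red imaging, and compare their fluorescence with its starting value. If it drifts by much less than your expected signal throughout, normalizing the sensor to its starting value is enough for those conditions.

The timing and rate of the decline may differ on your microscope, and whether other organisms or other single-wavelength sensors behave this way isn't established. By default, when HyPerRed sits under continuous blue light for minutes, expect a briefly flat and then falling trace even if peroxide is rising. Include C199S cells at every intensity from the start, and read peroxide from the corrected ratio.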